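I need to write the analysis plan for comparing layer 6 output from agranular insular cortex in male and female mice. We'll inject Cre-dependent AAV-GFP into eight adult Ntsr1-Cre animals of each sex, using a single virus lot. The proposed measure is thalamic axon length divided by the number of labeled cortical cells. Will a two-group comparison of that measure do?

Most people would ask about uneven injection size, but dividing by cell number already allows for it.

That division does assume that all the counted cells belong to one class, on the word of a label tested in a different area. Labels can change their membership across regions, and then a numerator and denominator may describe different populations. If Ntsr1-Cre marks insular neurons that never go to thalamus, I'll underestimate output per layer 6 cell. If it skips layer 6, I could report no sex difference in a pathway I hadn't labeled.

My grounds come from medial prefrontal cortex, where the evidence is slim and labs differ. There, GN220 can mark sparse layer 5a neurons innervating accumbens, while a line listed as GN209 marks largely layer 6 corticothalamic neurons. A founder effect remains untested. For insula this is only a suspicion, but a small pilot should settle it.

Before fixing the analysis, I'll establish which line we keep and inject two mice of each sex. I'll immunostain GFP, place the somata against calbindin, Ctip2 and FoxP2 counterstains, and survey every 300 micrometers, including accumbens and thalamus. If the cells lie mainly in layer 6 and thalamus is well labeled, the comparison stands, with one value per mouse. Otherwise we'll need another driver before committing sixteen animals.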